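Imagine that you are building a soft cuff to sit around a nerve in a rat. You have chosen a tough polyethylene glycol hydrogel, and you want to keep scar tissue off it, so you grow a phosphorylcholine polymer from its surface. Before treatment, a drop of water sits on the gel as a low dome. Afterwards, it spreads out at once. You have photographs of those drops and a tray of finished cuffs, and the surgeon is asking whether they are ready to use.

I would ask the surgeon to wait. When a moderately wettable gel starts wetting perfectly, the brush may have grown micrometres thick. That can roughen it severalfold, and you can end up with several times as much capsule as if you had left it alone. What you want is a smooth brush about ten units long.

You get it by putting sacrificial initiator in the solution, so that the monomer is shared among many chains. Write this down: chain length is roughly conversion times monomer concentration, divided by free initiator concentration.

So place your initiator-bearing cuffs in water with 500 mM monomer, 50 mM 2-hydroxyethyl 2-bromoisobutyrate and 10 mM sodium bromide. Add copper(II) bromide and tris(2-pyridylmethyl)amine at one to four. The nominal catalyst loading of 50 mM is unusually high, so try lower amounts and measure the copper left behind. Bubble argon through for at least 30 minutes, illuminate at 365 nm for 20 hours, and wash well.

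How will you know it worked? Follow the loss of vinyl signal by NMR against an internal standard, which gives you conversion and hence length. Then look for phosphorus on the surface. Your water drop will look almost as it did on bare gel, and an electron microscope cross-section will show no separate layer. Both are normal for a coating a few nanometres thick.

Now comes the deciding check. Put coated and bare cuffs under the optical profilometer without changing the settings. You are aiming for around 1.5 µm RMS, and never more than the bare gel. If it has climbed severalfold, start again with more free initiator.

Finally, compare capsule frequency, thickness and collagen per area with bare cuffs in your rats. Our evidence comes from one site and duration in one mouse strain, and roughness has not been isolated as the cause, so a rat nerve needs its own test.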